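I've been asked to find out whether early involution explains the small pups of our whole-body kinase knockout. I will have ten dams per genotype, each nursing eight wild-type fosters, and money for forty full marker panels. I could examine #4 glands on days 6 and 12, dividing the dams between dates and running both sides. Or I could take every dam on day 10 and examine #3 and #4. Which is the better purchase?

The first option is tempting, because it gives me a time course. But all its measurements come from one site, and I am trying to explain something that many sites produce together. If those sites can go wrong independently, repeating my measurement at a healthy one only makes me more confident about the wrong place.

Pup weight adds up the work of five pairs. I could get normal #4 markers on both dates, cross involution off, and move on to maternal behaviour while other glands were wasting away.

And mouse glands really can part company: #3 can involute prematurely in a dam whose #4 markers look normal. The evidence is narrow and there is no known mechanism, so I can't assume that our knockout does this. I also can't exclude it from #4.

I'll take the second option. I'll photograph all five pairs and log suckled teats, then weigh #3 and #4, fixing the left and freezing the right unless the sides differ. Before freezing, I'll trim muscle from #3 and remove the node from #4. Both get alveolar and nuclear counts, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, with genotypes compared within each position.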